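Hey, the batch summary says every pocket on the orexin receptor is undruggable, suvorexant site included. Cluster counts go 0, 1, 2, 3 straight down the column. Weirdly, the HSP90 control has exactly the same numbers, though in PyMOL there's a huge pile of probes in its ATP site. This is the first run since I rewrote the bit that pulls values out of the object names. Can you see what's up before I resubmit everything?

Your new parser is almost certainly reading the rank instead of the cluster count. FTMap object names carry both, typically like consensus.000.25, where 000 is the rank, starting from zero, and 25 is the number of probe clusters. Reading the wrong field gives 0, 1, 2, 3 for any protein, so every pocket fails the usual threshold of 16. You shouldn't need to resubmit anything.

Open the HSP90 session, run print(cmd.get_names()) and compare the names with your summary. For that format, int(name.split(".")[2]) gives the count. Check whether you're stripping a file extension that isn't there, since os.path.splitext would remove the final .25 and leave the rank as the last field. If the field is right, look for a loop index being written to the count column.

Then rerun just the summary on your existing results. Counts should fall or tie down the column, and the HSP90 ATP site should be at or near the top, probably with 16 or more. If it still looks wrong, run the old parser on the same files and compare.

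Keep HSP90 as a regression test, and make the script stop if any count is zero or rises with rank. Disregard the orexin calls until the summary is regenerated, along with any distances that relied on choosing the strongest site. If you're also after allosteric pockets inside the receptor or on its cytoplasmic face, shortlist those by top-three rank, since real ones in GPCRs often fall below 16.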